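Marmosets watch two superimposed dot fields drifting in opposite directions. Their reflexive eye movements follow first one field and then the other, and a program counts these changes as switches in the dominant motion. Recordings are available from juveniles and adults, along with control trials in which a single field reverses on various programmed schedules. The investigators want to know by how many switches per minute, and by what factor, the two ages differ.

Every count the program produces comes from one of two sources. Some are real switches that it noticed, and the rest are blinks, saccades or tracking noise mistaken for switches. The first kind grows with the animal's switch rate, whereas the second plausibly depends only on recording time.

1. In t minutes, an animal with true rate T makes Tt switches. With detection probability h, the program finds hTt on average.
2. False events at f per minute add ft. Dividing the total by t gives the measured rate, M = hT + f.
3. Setting M = T gives T = f/(1 − h). Slower animals are overcounted and faster ones undercounted. Correlation is blind to both h and f as a scale and offset, so a high value offers no protection.
4. For two groups with the same errors, f cancels on subtraction, leaving a true difference of (M2 − M1)/h.
5. Removing f and dividing cancels h, leaving a true ratio of (M2 − f)/(M1 − f).

For illustration, take h = 0.6 and f = 4. True rates of 6 and 18 become 7.6 and 14.8, so a threefold contrast looks less than twofold. Nothing in this argument required brief percepts to be missed preferentially, so reducing smoothing may achieve nothing.

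To apply the result, regress detected rate on programmed rate in the control trials, spanning slow and fast schedules. Read h from the slope and f from the intercept. Verify both by matching events within about 1.5 seconds, centred on the typical delay, discounting chance matches. Compare coefficients, blinks and dropouts between ages. If they differ, use (M − f)/h for each age separately, because extra false events in the faster group can widen the gap. Bootstrap animals through calibration and comparison, and give the raw figures too.

The supporting evidence is slight and human, and a single field may be easier to score than two. Check that corrected rates fall on the identity line in reserved control trials, and state that transfer to the ambiguous display is assumed.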